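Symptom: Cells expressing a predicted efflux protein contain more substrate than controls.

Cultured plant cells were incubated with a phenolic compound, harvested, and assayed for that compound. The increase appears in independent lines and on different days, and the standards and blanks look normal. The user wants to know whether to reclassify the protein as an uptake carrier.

Only the unmodified compound was assayed, although plant cells often convert phenolics largely to glycosides. Export can deplete those stores even as the free level climbs. How often this happens is unknown, so check your own system.

Look for derivatives by LC-MS in fed versus unfed cells. Add parent and conjugates, in moles, for cells and for medium, then divide the cellular total by the combined total. At matching recovery, a fraction below the control value, with more outside, indicates net efflux. Until then, leave the direction unassigned.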